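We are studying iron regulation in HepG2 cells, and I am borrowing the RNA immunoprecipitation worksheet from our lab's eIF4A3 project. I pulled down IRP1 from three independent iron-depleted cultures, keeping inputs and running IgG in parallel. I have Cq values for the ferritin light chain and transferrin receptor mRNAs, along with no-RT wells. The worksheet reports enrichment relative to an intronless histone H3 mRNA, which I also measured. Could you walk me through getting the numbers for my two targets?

You can keep the histone reference. It would need more scrutiny in the project that worksheet came from, since the exon junction complex proteins eIF4A3 and Casc3 crosslink to intronless mRNAs, and dividing by a bound reference understates enrichment. Even there, observations differ by lab and transcript. Your colleagues should measure background with each amplicon in a control pull-down and check their negatives by depletion.

Your antibody is against IRP1, which recognizes a particular hairpin, the iron-responsive element, independently of splicing. Both targets carry such elements, while histone H3 mRNA has no known one. That makes it an ordinary, reasonable negative.

1. Inspect the no-RT wells first. Histone primers cannot distinguish cDNA from genomic DNA, so those wells should be blank or at least five cycles later than the matching samples.
2. Work out f by dividing the volume saved as input by the volume of lysate in each pull-down. For example, 50 µL of input and 500 µL per pull-down gives 0.1.
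3. For every transcript, obtain percent input from 100 × f × 2^(Cq_input − Cq_IP). This correction is essential because the three messages differ in abundance, and iron depletion can itself change their levels.
4. Make the routine check against IgG. Histone recovery should be similar with either antibody, while the targets should come down much better with anti-IRP1.
5. Within each culture, divide each target's IRP1 percent input by the histone value, just as the worksheet does. Should histone fall below the quantification limit, enter that limit and report "at least" the resulting enrichment.
6. Summarize the three cultures on a log scale, and present the underlying recoveries next to the ratios.

You can then report the values as enrichment of each target over a nontarget mRNA in the IRP1 immunoprecipitate.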